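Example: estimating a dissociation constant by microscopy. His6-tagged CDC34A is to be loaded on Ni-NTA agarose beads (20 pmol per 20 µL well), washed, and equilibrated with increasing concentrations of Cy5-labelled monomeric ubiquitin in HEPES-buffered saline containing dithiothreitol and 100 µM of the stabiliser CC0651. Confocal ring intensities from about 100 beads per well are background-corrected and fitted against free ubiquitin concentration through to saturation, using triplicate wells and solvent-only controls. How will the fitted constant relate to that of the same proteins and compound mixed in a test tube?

I start with what sets the ring intensity, which is the fraction of CDC34A occupied by ubiquitin at equilibrium. Could tethering change that relationship? The enzyme is locally concentrated, but monomeric ubiquitin binds one enzyme at a time, so there is no avidity. Rebinding within a bead can slow escape and equilibration without changing the equilibrium constant. A real shift would require the attachment to obstruct the site or alter the protein, and a tenfold shift would take about 1.4 kcal per mole. A terminal His6 tag on highly hydrated agarose is unlikely to impose that. Any completely inaccessible molecules would lower the plateau without moving the midpoint.

Next I consider depletion. The 20 pmol in 20 µL amounts to 1 µM enzyme averaged over the well. CC0651 stabilises a very weak interaction, for which I would roughly expect a constant in the micromolar to tens of micromolar range. Ubiquitin depletion should be small, and fitting against free concentration accounts for it anyway. The compound is in hundredfold excess over enzyme, so binding barely reduces its concentration.

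I also wonder whether free Cy5-ubiquitin could distort the top of the curve. Confocal sectioning and background correction address that signal, while the solvent-only wells show how much binding occurs without the stabiliser. Nonspecific signal would have to be a sizeable fraction of the specific signal to move the fit much, and would tend to produce a continuing rise instead of saturation.

I therefore expect the fitted constant to agree closely with the test-tube value for the same labelled proteins, buffer and temperature, roughly within twofold. In both formats it is the apparent dissociation constant for ubiquitin at 100 µM CC0651, which will be considerably lower than the constant without compound.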